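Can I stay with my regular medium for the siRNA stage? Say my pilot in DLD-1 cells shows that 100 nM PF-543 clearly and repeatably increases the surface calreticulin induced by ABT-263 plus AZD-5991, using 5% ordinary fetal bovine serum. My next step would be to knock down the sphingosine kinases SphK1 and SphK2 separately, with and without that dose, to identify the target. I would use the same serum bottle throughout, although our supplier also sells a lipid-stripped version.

Best answer: Yes, you can. Trouble comes when people name an isoform from micromolar PF-543, which inhibits both kinases. They need to try the SphK1-selective 100 nM dose in ordinary and stripped serum, in case ordinary serum hides its effect.

In your scenario, 100 nM already works in ordinary serum. Whatever serum lipids might do, they are not concealing your response, so a second medium is unnecessary. Keep your bottle and proceed with the knockdowns, looking for the one that imitates PF-543 and leaves it little extra effect.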